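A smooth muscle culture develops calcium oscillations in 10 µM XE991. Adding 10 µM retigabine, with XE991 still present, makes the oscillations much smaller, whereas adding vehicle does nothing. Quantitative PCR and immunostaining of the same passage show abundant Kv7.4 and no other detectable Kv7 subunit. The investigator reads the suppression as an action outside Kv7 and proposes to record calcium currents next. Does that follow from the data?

Start by matching the blocker dose to the expressed subunit, since this fixes how much current an opener has to work on.

Let the initial current be Iv. With simple binding at blocker concentration C, blocked and unblocked channels stand in the ratio C/IC50. Their fractions sum to one, so the unblocked fraction is u = 1/(1 + C/IC50), and the surviving current is Ix = uIv. If retigabine multiplies this by F, then Ir is roughly FuIv. Hence:

Recovery = (Ir − Ix)/(Iv − Ix) ≈ u(F − 1)/(1 − u).

Full rescue therefore requires Fu to reach one. Kv7.5-containing channels keep about half their current in 10 µM XE991, so anything beyond a doubling overshoots baseline and can mimic an off-target effect.

This culture, however, expresses only Kv7.4. Less than a fifth of its current should remain, and retigabine barely restores it. The investigator's reading is reasonable, and the calcium current recordings should proceed. Laboratories report mixed results with these drugs, so check the residual Kv7 current during those sessions.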